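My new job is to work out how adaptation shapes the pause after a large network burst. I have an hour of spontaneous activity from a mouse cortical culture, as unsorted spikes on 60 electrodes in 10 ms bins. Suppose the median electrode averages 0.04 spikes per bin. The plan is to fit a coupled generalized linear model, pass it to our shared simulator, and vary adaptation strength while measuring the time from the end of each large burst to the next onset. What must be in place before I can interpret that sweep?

I need believable bursts before I can study what follows them. Every simulated count feeds back into the couplings and adaptation, so the distribution I draw it from is part of the dynamics. I will use negative-binomial counts for both fitting and simulation.

The easy route would be to hand the parameters to a standard Poisson simulator. In this kind of culture model, that gives frequent, prolonged bursts, and I would be measuring pauses after the wrong events. Refitting under Poisson is no repair, because bursting then becomes very sparse.

The variances show where the swap acts. At mean count λ, Poisson gives λ and the negative binomial gives λ + λ²/r. They nearly coincide in quiet periods, but once λ exceeds r the second is more than double the first. That extra noise destabilizes high activity and cuts bursts short.

My steps are these.

1. I fix r before fitting, near the per-electrode count separating quiet periods from bursts. At 0.04 spikes per 10 ms bin, about 0.2 is workable.
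2. I fit with the negative-binomial likelihood, adaptation and a saturating nonlinearity. An exponential version can track the next bin yet largely fail to burst by itself.
3. I export the sampler and r with the parameters, and have the shared simulator use them.
4. I run the model freely on its own spikes and compare its bursts with the recording, using one detector.
5. I vary adaptation with the sampler and r held fixed, and measure the pauses.

I should expect mean burst size, duration and interval to run somewhat low. The model also misses closely paired bursts, which matters for the shortest pauses. How much adaptation helps the noise to end a burst isn't established, so I won't assume that it does the stopping. The sampler goes into the shared simulator first, and the sweep comes after.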